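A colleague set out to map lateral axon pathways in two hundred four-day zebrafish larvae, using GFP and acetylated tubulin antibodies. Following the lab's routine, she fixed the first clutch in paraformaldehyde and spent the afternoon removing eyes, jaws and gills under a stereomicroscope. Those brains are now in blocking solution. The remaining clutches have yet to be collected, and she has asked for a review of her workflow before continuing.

Fix the remaining clutches in 2% trichloroacetic acid, because this lets collagenase free the brains together, whereas dissection will consume about two working days. Make the fixative in PBST (PBS with 1% Triton X-100) and leave anesthetized larvae in it overnight at 4°C. Wash, rock in 1 mg/mL collagenase in PBS until they start separating (10–20 minutes), wash again and swirl gently in PBST. Collect the loose brains. Yield is unmeasured, so try a few first and check tract continuity. Her two stains work well, although bright-field detail and some other antigens suffer.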